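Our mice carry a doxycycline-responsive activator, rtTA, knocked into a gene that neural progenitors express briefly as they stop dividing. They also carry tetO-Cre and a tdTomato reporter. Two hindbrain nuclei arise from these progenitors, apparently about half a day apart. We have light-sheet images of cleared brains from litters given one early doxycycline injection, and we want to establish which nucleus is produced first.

Order will be inferred from which nucleus loses label first as the injection is delayed. The existing images cannot settle it. Doxycycline and the Cre it induces may outlast a half-day gap, and if later progenitors make more rtTA, they can recombine more completely even as the drug declines.

We will first stain both stages together for rtTA and compare nuclear intensity at identical settings. A rise would predict bias towards the later nucleus. PCR for the recombined reporter will establish onset, and injections before the gene switches on will give a lower bound on persistence. Tamoxifen timings will not be borrowed.

Litters from two-hour matings will then be injected at successively later times, with parallel litters staged by morphology. Once both nuclei have formed, we will divide labelled neurons by total neurons in each and compare them within each brain. The nucleus whose fraction collapses while the other stays labelled is the earlier one.

Marking that nucleus alone will require a driver that the other lineage lacks. Low coverage will not be taken to mean a small contribution, since recombination may be inefficient.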